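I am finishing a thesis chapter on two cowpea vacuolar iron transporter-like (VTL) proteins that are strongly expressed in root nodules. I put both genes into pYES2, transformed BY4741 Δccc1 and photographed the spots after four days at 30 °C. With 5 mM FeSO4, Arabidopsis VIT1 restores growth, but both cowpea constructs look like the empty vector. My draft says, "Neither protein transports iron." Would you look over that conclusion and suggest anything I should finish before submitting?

That sentence needs one more experiment, in a different yeast host. Legume VTLs can partly restore Δccc1 growth in the W303-derived strain DY150 while leaving the BY4741 mutant unchanged. Your VIT1 spots show that the plates can detect VIT1, but weaker activity could still be invisible. Another round in BY4741 would leave the same doubt.

First, revise the draft to read, "Neither gene complemented Δccc1 in BY4741. This result is inconclusive, as VTL complementation can vary with strain background."

Second, send for DY150 Δccc1 and its parental strain now, ahead of any tagging or recloning. Making the deletion in a different W303 line is acceptable if necessary, although validating it will cost you time.

Third, transform the new mutant with each cowpea plasmid, VIT1 and empty pYES2, and transform the parent with empty pYES2. Ask whether the supplying laboratory also has a VTL that reliably complements, as that would be your most informative positive control.

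Fourth, dilute density-matched cultures in fivefold steps and spot them on uracil dropout galactose agar, plus or minus 5 mM FeSO4. Accept the run only if all strains grow without extra iron and the positive controls clearly outgrow the suppressed empty-vector mutant with it. Otherwise, test a range of iron doses. Include your old transformants with their own controls, because the background effect has little published support and this will check it directly for cowpea.

Fifth, compare each candidate with the empty-vector mutant of its own background. A modest, repeatable gain supports iron export from the cytosol. It does not tell you whether the iron enters the vacuole or leaves the cell, which other metals are carried, or where the protein sits in nodules.

Finally, if DY150 also gives nothing, try milder iron stress and examine protein accumulation and localisation. You can then report no detectable complementation under those conditions, while acknowledging that transport in cowpea remains possible.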